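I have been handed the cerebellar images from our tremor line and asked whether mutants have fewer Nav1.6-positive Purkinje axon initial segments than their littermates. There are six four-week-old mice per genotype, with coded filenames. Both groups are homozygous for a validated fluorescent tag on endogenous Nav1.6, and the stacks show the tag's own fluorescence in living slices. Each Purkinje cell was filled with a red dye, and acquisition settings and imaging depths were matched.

Could a segment contain the channel and still look empty here? That worries me with immunostaining, where paraformaldehyde probably masks epitopes and a weak antibody can miss more segments in one genotype. With such material I would restain using glyoxal and a better antibody before believing even a reduction. But these slices were alive, and the light comes from the tagged channel itself. There was no fixative or antibody to cause that problem, so I can analyze the stacks as they are.

I will follow each dye-filled axon from its soma, exclude any cut before the end of the initial segment, and score the tag against local background using one criterion throughout. The fill already tells me which axons belong to Purkinje cells. For each mouse I will calculate 100 × tag-positive segments / segments examined, then break the code and compare genotypes with mice as the replicates.

If the mutant fraction is lower, I will report fewer segments with detectable Nav1.6. Any statement about sodium current will need recordings.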